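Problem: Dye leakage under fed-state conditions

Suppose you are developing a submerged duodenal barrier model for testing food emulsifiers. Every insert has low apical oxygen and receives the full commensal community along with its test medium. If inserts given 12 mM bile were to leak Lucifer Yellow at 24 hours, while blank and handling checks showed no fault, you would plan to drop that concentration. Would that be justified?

The usual response is to reject a dose that causes leakage, which can mislead when bile was tested without bacteria. At low oxygen, 4 mM bile can destroy sterile duodenal monolayers yet leave colonized ones intact.

Your inserts already contain the community, so the failure would belong to the complete system. At 12 mM, submerged cultures lose their barrier even with bacteria present. Take the leak at face value, reject 12 mM, and test lower doses in colonized inserts, starting at 4 mM and reading both viability and permeability.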